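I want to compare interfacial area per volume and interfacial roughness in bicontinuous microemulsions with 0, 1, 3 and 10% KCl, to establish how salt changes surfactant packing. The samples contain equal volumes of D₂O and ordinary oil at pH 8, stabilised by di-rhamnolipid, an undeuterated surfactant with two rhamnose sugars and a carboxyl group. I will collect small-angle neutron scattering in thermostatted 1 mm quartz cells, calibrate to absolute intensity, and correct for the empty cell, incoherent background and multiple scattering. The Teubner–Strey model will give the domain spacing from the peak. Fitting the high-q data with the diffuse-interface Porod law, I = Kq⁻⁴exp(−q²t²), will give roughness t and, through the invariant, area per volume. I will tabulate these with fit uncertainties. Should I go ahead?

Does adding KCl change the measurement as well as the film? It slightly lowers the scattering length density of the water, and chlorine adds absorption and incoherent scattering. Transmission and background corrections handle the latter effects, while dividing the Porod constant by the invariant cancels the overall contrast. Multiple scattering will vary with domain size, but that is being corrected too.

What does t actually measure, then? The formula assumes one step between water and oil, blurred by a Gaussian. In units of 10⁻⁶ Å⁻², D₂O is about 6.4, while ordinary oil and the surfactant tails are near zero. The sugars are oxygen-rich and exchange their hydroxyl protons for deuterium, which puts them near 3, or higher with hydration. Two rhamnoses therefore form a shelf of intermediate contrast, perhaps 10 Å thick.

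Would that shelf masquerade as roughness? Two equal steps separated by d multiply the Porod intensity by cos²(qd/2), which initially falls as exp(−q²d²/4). That describes only the initial fall of an idealised profile, however. A distinct layer can also contribute a film-like q⁻² term, which would offset the damping. Which effect wins in your fitting window cannot be worked out from the composition.

Experiments have found that bulky sugar surfactants tend to give surplus high-q signal, making roughness too small and area too large. Deprotonated di-rhamnolipid without salt may have a shoulder across the entire tail, which fades as KCl is added. The evidence is narrow and the headgroup explanation untested, but the bias would vary along the very series you want to interpret.

I would run the measurements and treat the Porod fits as provisional. Plot q⁴exp(q²t²)I against q, and omit both parameters wherever it fails to level off under plausible backgrounds. Elsewhere, report them as apparent, after checking that area per volume times the peak spacing is near the geometric value of roughly 3.5. I am confident in comparing spacings across salinities, but would not infer packing from these fits alone.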